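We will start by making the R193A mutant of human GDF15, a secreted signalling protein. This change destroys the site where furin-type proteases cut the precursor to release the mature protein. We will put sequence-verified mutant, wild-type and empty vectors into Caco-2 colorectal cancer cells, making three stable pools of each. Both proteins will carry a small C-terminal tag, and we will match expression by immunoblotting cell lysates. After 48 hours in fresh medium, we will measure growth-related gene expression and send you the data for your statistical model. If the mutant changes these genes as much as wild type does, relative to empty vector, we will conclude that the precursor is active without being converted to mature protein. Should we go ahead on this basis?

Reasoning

Your conclusion requires that the mutant cultures contain no extra mature GDF15, and the mutation alone cannot establish that. It removes recognition by furin-type enzymes, but the linker between the propeptide and the mature domain remains. Caco-2 cells are intestinal epithelial cells with surface and secreted proteases of their own, and serum can add more. A cut near the usual site could release an essentially normal mature domain, which is compact and stabilized by disulfides.

Would a little cleavage matter? Over 48 hours, the product accumulates in the medium. If overexpressed wild type supplied twenty times the concentration needed to saturate the response, just five percent as much mature protein would give the same result. Matching lysates would miss this, because they mainly show precursor that has yet to be secreted. Equal gene changes could therefore occur with a completely inactive precursor.

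Caco-2 cells can also make their own GDF15. The empty vector accounts for that baseline, although mutant chains could pair with normal ones or alter their release, so any measurement of mature protein should include the untagged form. The tag itself worries me less, since both constructs carry it and a wild-type response would be required anyway. Integration effects are reasonably averaged across three independent pools.

Go ahead with the constructs, but do not adopt that interpretation yet. I am confident that the design cannot distinguish precursor activity from residual processing, though less sure that such processing will occur. First, immunoblot concentrated 48-hour medium alongside lysates under reducing conditions, using an antibody to the mature domain and standards to establish the detection limit. Second, titrate mature GDF15 onto empty-vector cells to learn whether the amount found, or the most that could escape detection, changes your genes. If that amount is too small to explain the mutant's effect, you have good evidence for an active precursor. Otherwise, the result shows only that the normal furin site is dispensable.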